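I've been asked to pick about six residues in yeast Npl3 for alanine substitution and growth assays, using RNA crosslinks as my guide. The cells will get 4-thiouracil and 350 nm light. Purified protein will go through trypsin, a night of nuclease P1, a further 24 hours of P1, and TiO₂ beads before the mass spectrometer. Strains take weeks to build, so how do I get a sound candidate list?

The mass list matters most. I'd naturally type in +306.0253 Da, since P1 makes monophosphates, but then I'd be blind to the adduct that turns up most in this kind of sample. It has two phosphates, at +385.9916 Da. I'll enter both and let trypsin miss two sites.

Npl3 is a phosphoprotein, so I'll be tempted to dismiss the heavier hits. Usually, though, that phosphate is part of the nucleotide, even if its source is still a puzzle. I'll label a hit a crosslinked phosphopeptide when the fragments put the phosphate on a serine, threonine or tyrosine separate from the crosslinked residue. Ambiguous hits can wait until I've compared lambda phosphatase with a mock treatment ahead of the beads.

Can I count on getting more candidates this way? I can't, because the net return from the extra mass is unproven. I'll search once with it and once without, each at a 1% false discovery rate. If it adds matches with convincing fragment series, I'll keep it and consider their well-localised residues for mutation. If not, I'll choose from the simpler search.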